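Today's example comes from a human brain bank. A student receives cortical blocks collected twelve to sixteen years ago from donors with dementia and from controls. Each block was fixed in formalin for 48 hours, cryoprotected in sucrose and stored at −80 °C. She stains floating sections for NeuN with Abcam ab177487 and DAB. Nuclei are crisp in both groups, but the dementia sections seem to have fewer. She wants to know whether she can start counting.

Begin by reading how long the tissue actually spent in fixative. Here it was two days for every block. The remaining years passed in a freezer, so she can keep her antibody and start counting.

When would we hesitate? We would if those years had been spent in formalin. Then NeuN detection depends heavily on the particular antibody, whatever its clonality. Her rabbit monoclonal copes with about a year but can go blank from five, while the mouse monoclonal ab104224, at 1:5,000, can cope with twenty. Such long immersion also tends to weaken NeuN, Iba1 and Nissl and can darken GFAP. Not every laboratory sees the same pattern, so you would verify it on your own longest-fixed and shortest-fixed blocks.

Her fixation, however, was brief and uniform. She has no reason to change reagents and no difference in duration to adjust for. She should code the slides, sample the cortex systematically, obtain one density per donor, and compare the groups with her usual controls. A lower result can be reported as a lower density of NeuN-positive neurons.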